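With noisy PacBio reads at about 40x coverage, giving Canu CONSENT-corrected reads with its own correction disabled cuts NGA50 more than tenfold, compared with giving it raw reads, in simulated C. elegans and real Arabidopsis data. In Arabidopsis, it also loses about a third of the assembly. Miniasm assembles the same corrected reads far better, so success there does not mean they suit Canu.

The cause is unknown. Possible explanations include coverage lost during correction and Canu settings that fit these reads poorly. Either way, give Canu raw reads, which restores full length and avoids the contiguity loss. Keep that default with other external correctors too, although the damage is not established for them.

Correcting first can also fragment miniasm assemblies. On real Arabidopsis reads, many correctors, including Canu's, lower N50, sometimes more than tenfold. In yeast, some help and others hurt. Whether CONSENT harms miniasm is not established. Compare correcting first against assembling raw reads and then polishing, and judge both contiguity and base accuracy, because unpolished miniasm assemblies retain read errors.

Choose between complete pipelines using your own reads. Canu on raw reads gives higher NGA50 than CONSENT plus miniasm in simulated yeast and C. elegans, but the ranking reverses in real Arabidopsis. This could reflect simulated reads being easier, or differences in species and read length.

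For each assembly, compare total length and length in contigs over 50 kb with the expected genome size. If either falls far short after external correction, rerun from raw reads before tuning parameters. Passing excludes only gross collapse, since a full-length assembly can still have a tenfold lower NGA50.

Reusing CONSENT reads in Canu is adequate for a draft from simulated yeast reads, where it costs only about a tenth of NGA50. Reuse is also right when measuring what an optical map adds to miniasm, because both runs need identical input. With error-free simulated maps, OpticalKermit raises NGA50 by a few percent to a third over unguided miniasm on the same corrected reads in these three species, without adding misassemblies. With a real map, confirm the gain against your unguided assembly.

Decide on correction separately for each assembler, and start Canu from raw reads with its own correction switched on.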